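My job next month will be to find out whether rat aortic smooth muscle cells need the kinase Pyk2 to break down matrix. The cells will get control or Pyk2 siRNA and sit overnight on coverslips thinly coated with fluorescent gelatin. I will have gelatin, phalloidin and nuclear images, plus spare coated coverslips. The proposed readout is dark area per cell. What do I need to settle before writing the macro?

I need to know what makes the dark area. In some primary human glioblastoma lines, cells given Pyk2 siRNA pull, fold and tear the gelatin. Whether rat muscle cells do this is unsettled. If they do, my macro will call the bare patches digestion and could hide a real decrease.

So my main task is to view raw gelatin beside the phalloidin-stained actin in every condition before thresholding anything. Digestion typically makes dark spots without bright borders. A sharp-edged gap next to bright, bunched gelatin suggests a tear. I will also inspect a coverslip without cells, and remake the coating if that is torn. If there are no folds or tears anywhere, the ordinary macro will do.

If tears appear only with cells, I will hide the treatment labels and outline tears and folds in a few fields per condition. With one threshold, I will score those fields whole and with the outlines excluded, each time dividing dark area by the nuclei in the regions scored. This masking is not a validated correction and could discard my most affected cells, so I will log torn area and the fraction of cells excluded.

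If the two scores lead to the same conclusion, I keep the ordinary one and mention the tears. Otherwise, I report both and repeat with the broad metalloprotease inhibitor GM6001. Provided it suppresses digestion in controls, gaps that remain point to mechanical damage, and I exclude them. Gaps that disappear could be digestion or tears in gelatin weakened by proteases.

Should tearing dominate or the gaps stay ambiguous, I will first try a shorter incubation or stronger crosslinking for all groups, then inspect again and confirm that stimulated controls still digest the coating. Any condition where I still cannot tell tears from digestion goes down as unquantifiable, and I will conclude nothing about its degradation.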